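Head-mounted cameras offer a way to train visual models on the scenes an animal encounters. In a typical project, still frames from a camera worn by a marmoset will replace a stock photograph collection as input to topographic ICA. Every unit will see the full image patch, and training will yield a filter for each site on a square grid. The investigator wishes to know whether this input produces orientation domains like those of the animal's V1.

Such a model must be examined in visual space as well as on its grid. With conventional natural images, standard topographic ICA produces grid domains that are lost when units are positioned by their receptive-field centers. The effect is established for one image database, so with camera footage it is something to expect and check. It is thought to reflect a lack of global retinotopy, which would let unrelated domains overlap in the image. Local scatter and sparse sampling might, however, be enough.

**Draw the maps.** Describe each filter with a fitted Gabor function. Rejecting fits above 12.5% normalized mean absolute error is a workable rule. Mark every accepted center with a cyclic color for orientation modulo 180°, and apply no smoothing. This is the essential display. Next to it, show the grid colored by orientation and by center position, and inspect it for positions repeated far apart.

**Describe the spacing.** Sort units into 4 equal orientation classes, and repeat with 5 and 6. Divide the region into B equal bins, roughly one for each center in the class. The divergence from a lattice is Σ p log(pB), summed over occupied bins, where p is the bin's fraction of centers. Generate 10,000 uniformly random sets of equal size in that region. Scores within their lowest 5% indicate unusually regular spacing. High scores are inconclusive, and the test has no established power to find domains.

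**Test for survival.** Measure orientation similarity between visual-space neighbors, then recompute it over many permutations of orientations among the fixed centers. Apply the same procedure to a simulated map with matching unit density and V1-like domain size and scatter. This detects scrambling but leaves its origin open. Smooth retinotopy ought to preserve real V1's domains, yet that is not established, and scrambling is therefore insufficient grounds for rejecting a model.

**Decide.** Suspend judgment unless the simulated map clearly exceeds its permutations. When it does, decline to read the grid as cortex if the model clusters much more weakly, and proceed to domain spacing and pinwheels if the clustering is comparable.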